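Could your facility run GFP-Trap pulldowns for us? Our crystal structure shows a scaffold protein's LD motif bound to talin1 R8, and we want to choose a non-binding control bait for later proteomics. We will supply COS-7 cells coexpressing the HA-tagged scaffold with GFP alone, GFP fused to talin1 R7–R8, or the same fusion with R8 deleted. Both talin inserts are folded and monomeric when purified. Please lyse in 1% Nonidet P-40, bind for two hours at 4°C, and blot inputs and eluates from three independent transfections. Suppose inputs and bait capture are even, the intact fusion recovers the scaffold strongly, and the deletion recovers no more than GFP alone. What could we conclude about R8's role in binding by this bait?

The comparison starts with cells expressing the same tagged scaffold alongside three baits. Even inputs mean that the scaffold reaches the soluble lysate in each case, so degradation or loss into the detergent-insoluble pellet does not explain the difference. Even capture likewise excludes a shortage of deletion bait on the beads.

Removing R8 could have damaged what remains, because R8 is inserted within R7. However, both inserts are folded and monomeric when purified, and the deletion is recovered normally from cells. That leaves little reason to suspect collapse or aggregation. The baits might occupy different places in the cell, but lysis and two hours of mixing give both access to soluble scaffold.

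During binding, the scaffold could stick to GFP, the nanobody or the resin. The GFP-only lane measures those routes, and the intact fusion clearly exceeds it. The scaffold could also arrive through another cellular protein, which a lysate pulldown cannot exclude, although the crystal structure makes direct contact the simplest reading. Association after lysis would still be binding by this bait, so it does not undermine the question being asked.

During washing, a weak interaction with R7 could be lost. A background-level eluate therefore means no detectable retention under these conditions, and it does not establish zero affinity. Nor does the experiment address other sites in full-length talin, or show by itself that the LD motif is the part responsible.

If the pattern holds across the three transfections, I would conclude that R8 is required for detectable recovery of the scaffold by this R7–R8 bait, and that R7 alone is insufficient in this assay. That agrees with the structure and supports using the deletion as the non-binding control, so we can run the pulldowns as proposed. For the proteomics, keep the same lysis and wash conditions, and describe proteins lost with the deletion as R8-dependent, since they need not all use the LD-binding surface. I am confident in that conclusion, and I see no need for another construct first.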